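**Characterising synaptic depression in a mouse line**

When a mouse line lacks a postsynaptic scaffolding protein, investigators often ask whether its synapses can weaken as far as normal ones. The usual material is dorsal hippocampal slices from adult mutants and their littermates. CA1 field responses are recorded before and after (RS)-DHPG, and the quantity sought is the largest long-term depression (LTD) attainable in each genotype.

The conventional first choice is 100 µM. In adult rat CA1, however, this yields only about half-maximal LTD, the EC50 being near 120 µM dorsally and 70 µM ventrally. A genotype difference at such a dose could reflect either sensitivity or capacity. Instead, treat separate slices for ten minutes with vehicle or 10, 30, 100, 300, 1,000 or 3,000 µM, expecting a plateau around 1 mM. The rat values are provisional and may not transfer to mice, so compare maxima only when the top two concentrations give similar depression within each genotype.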